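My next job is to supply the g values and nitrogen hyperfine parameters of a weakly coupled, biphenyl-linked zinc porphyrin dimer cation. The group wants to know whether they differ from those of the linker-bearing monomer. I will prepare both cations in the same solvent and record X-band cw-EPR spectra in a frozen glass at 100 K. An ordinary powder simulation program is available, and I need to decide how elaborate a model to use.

The step that matters most is fitting the monomer's powder spectrum properly, with an empirical line width, and carrying those parameters over to the dimer.

I do remember a complication with these cations. When hopping rates are extracted from fluid solution, exchange simulations containing only nitrogen can fit poorly. For that job, I would constrain the proton couplings by ENDOR and exchange the largest ones too. But my samples will be in a glass at 100 K, where hopping is undetectable. The spin stays on one porphyrin during the measurement, so no couplings are being averaged. The protons contribute static broadening, which my fitted width already covers.

That leaves the usual procedure.

First, I will record both samples under matched conditions, checking that neither microwave power nor field modulation distorts the lines. I will also calibrate the field and note each microwave frequency, so that an instrumental offset cannot pass for a change in g.

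Second, I will simulate the monomer as a powder with four nitrogens, anisotropic g and hyperfine parameters, and a Gaussian width for unresolved couplings. Solution averages will not do, since the molecules cannot tumble.

Third, I will apply the same parameters to the dimer, adjusting only the amplitude. I will keep four nitrogens at their full couplings, because only one ring carries the spin. I expect the monomer's values to apply unchanged.

Fourth, I will inspect the difference between simulation and spectrum. If it shows structure, I will check the baseline, glass quality and sample purity before freeing any parameter. I will also vary each parameter to see which ones the spectrum actually constrains.

This job needs neither an exchange calculation nor ENDOR. I will use the static powder fit and, if the residuals are flat, report one set of parameters for both cations.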